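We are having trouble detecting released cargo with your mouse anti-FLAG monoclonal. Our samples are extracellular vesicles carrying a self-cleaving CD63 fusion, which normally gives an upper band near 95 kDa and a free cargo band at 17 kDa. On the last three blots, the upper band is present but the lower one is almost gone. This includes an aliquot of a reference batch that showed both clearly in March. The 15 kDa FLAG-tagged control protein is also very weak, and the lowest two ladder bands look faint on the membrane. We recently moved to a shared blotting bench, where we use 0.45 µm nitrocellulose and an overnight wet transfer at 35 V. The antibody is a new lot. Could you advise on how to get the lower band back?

The most likely cause is that your small proteins are passing through the membrane during transfer. Overnight transfer onto 0.45 µm nitrocellulose retains them poorly, and the faint low ladder bands are the key clue, because a prestained ladder doesn't depend on the antibody. The weak 15 kDa control and the change in your reference batch also argue against a cleavage problem.

Please switch to a 0.2 µm membrane, ideally PVDF wetted first in methanol. Use fresh Tris-glycine transfer buffer with 20% methanol and no SDS, as the shared stock may contain SDS, which reduces binding. Equilibrate the gel for about 10 minutes and transfer cold at 100 V for 45 to 60 minutes. A 4 to 20% gradient gel will suit both bands, and you should stop it before the dye front runs off. Letting the membrane dry before blocking also improves retention, but remember to rewet PVDF in methanol.

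To confirm the cause, transfer duplicate lanes of the reference batch and control protein under the old and new conditions, each with a second 0.2 µm membrane behind the first. Small proteins on the backing membrane demonstrate that they are passing through. Stain with Ponceau before blocking, and stain the gel afterwards to check that the 95 kDa fusion has transferred. If the low ladder bands are already faint in the gel before transfer, use fresh ladder and a higher percentage or Tricine gel.

The new antibody lot is a less likely cause, since it still detects the upper band. If the ladder recovers but the FLAG control stays weak, dot a dilution series of the control onto nitrocellulose and compare lots, if you have any of the old one left. Should the new lot perform worse, send us both lot numbers and the images so we can investigate.

Avoid comparing cleavage efficiency using the last three blots, as they will underestimate the free cargo.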